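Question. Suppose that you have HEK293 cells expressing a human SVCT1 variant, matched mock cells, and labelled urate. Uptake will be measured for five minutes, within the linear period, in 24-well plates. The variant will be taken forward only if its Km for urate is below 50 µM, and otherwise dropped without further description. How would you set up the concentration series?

Model answer. Endogenous uptake is no obstacle, since the mock cells allow it to be subtracted.

A poorly soluble substrate can run out of range before a curve flattens, and rejecting a better solvent condition on theory alone can then cost the measurement. For SVCT1 that condition is pH 10, where five-minute urate uptake by the wild type is about the same as at pH 7.4. After a tracer check, it permits millimolar concentrations.

Here, however, the decision turns on 50 µM. Any Km below that gives more than 85% saturation at 300 µM, which dissolves at neutral pH. The curve may well be cut short, but one still climbing steeply there already means that the variant is dropped. Extending it in alkali couldn't alter that.

Use ordinary Krebs–Ringer buffer at pH 7.4, with about eight concentrations from 5 to 300 µM. Subtract mock uptake, fit the rates, and see whether the confidence interval for Km lies below 50 µM.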